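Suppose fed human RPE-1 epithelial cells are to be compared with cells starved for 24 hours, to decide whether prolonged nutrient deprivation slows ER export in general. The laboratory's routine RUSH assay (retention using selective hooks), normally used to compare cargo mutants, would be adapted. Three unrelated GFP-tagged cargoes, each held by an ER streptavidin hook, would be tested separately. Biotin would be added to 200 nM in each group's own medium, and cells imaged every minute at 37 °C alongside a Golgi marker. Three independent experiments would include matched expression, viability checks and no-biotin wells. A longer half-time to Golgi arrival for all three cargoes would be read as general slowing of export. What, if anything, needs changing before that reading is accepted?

Your matched expression, viability checks and no-biotin wells cover overloading, dying cells and leakage, and three unrelated cargoes make a cargo-specific effect unlikely. What all three still share is the release step. Time to Golgi arrival includes the time for biotin to enter the cell, reach the ER and occupy the hook.

RUSH usually treats that delay as negligible because biotin is supplied in large excess, typically around 40 µM. When you compare mutants in identical cells and medium, any remaining delay is also common to both. Here the cells and media differ, and 200 nM is 200-fold below that dose.

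Could it still be enough? The medium should hold plenty of biotin overall, but an overexpressed hook can plausibly present micromolar binding sites within the cell, so biotin must keep entering to fill them. At 200 nM, entry is expected to depend largely on the sodium-dependent multivitamin transporter. A day of starvation could alter its abundance or the sodium gradient driving it, while pantothenate in the medium competes for it. Starved cells may also have more empty hook sites to fill if their medium lacks biotin.

The net direction is uncertain, but a difference of several minutes would matter against typical Golgi arrival times. Slower release would delay all three cargoes together, producing exactly your proposed signature with export unchanged. None of your controls would reveal it.

I would therefore raise biotin to 40 µM in both groups, keeping each in its own medium, and confirm in fed and starved cells that a severalfold higher dose shortens the half-times no further. If all three cargoes remain slower in starved cells on that plateau, you can reasonably conclude that starvation generally slows ER-to-Golgi export.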